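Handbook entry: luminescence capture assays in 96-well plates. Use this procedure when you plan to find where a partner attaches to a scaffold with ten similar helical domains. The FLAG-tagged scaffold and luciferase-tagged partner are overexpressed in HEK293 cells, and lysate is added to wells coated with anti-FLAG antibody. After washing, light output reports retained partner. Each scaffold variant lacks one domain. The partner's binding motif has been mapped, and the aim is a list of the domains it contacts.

A bright well cannot exclude the missing domain. In COS-7 pulldowns with overexpressed proteins, talin1 lacking its R8 domain recovers more Caskin2 than wild-type talin1 does, although R8 binds Caskin2 directly. Whether your scaffold behaves this way is unsettled, but if it does, listing only the dim wells would omit a real site.

1. Plate three baits together: tag alone, intact scaffold and each deletion. The tag sets the background.
2. Pair every bait with normal partner and with partner whose motif is disabled. This shows which signal needs the motif.
3. Confirm similar luciferase activity in the inputs, since extra partner can brighten a well.
4. Measure captured scaffold in each well with an antibody to a region all variants retain. Subtract background light and divide by that amount. If a gain disappears, it reflected bait quantity, so interpret the corrected value.
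5. Count reduced binding as evidence that the deleted domain contributes.
6. If a deletion also retains the motif mutant, suspect stickiness or a second interface, and test the isolated domain.
7. If motif-dependent binding persists or rises, keep the domain as a candidate and seek other sites. Model the motif against each domain separately in AlphaFold Multimer, looking for low predicted aligned error between chains across the five top models. Trust the screen only if it separates a known binder from a non-binder.
8. Assay fragments covering the original domain, the new candidates and a predicted non-binder. A positive fragment implicates only a region, and other lysate proteins can bridge the interaction.
9. Test the purified, unmutated domain against both partner versions, also purified. Motif-dependent binding establishes a direct site, whatever caused the deletion's behaviour.

Give step 9 priority. Leave every domain whose deletion keeps or gains binding on the list until you have tested it alone.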